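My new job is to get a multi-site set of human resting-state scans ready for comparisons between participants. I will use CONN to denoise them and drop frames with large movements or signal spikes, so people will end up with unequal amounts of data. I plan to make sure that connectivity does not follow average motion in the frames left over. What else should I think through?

That average ignores whatever I dropped, and connectivity can look clean against it while varying with frame loss. So I need to correlate denoised connections with scrubbed count and proportion retained too, judging all three against permuted participants.

I will exclude corrupted images, failed normalisations and anyone whose retained proportion is over three interquartile ranges below the overall first quartile. That combination rescues most failing sites. Even with every site passing, the pool can fail, so I will rerun all three checks at both levels before handing anything over.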